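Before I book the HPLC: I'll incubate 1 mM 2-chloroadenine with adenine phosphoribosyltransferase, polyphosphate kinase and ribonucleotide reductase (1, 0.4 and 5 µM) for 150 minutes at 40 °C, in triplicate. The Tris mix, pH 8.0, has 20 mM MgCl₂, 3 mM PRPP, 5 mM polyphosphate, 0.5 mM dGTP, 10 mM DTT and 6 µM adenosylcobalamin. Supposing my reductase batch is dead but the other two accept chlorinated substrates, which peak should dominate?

Let me follow the base through. The phosphoribosyltransferase uses PRPP to turn 2-chloroadenine into 2-chloro-AMP, and you have a threefold excess of PRPP. The kinase, assuming it is the type that takes monophosphates through both steps as your cascade requires, then makes 2-chloro-ADP and 2-chloro-ATP. Only the reductase removes the 2′-hydroxyl, so without it everything stays in the ribose series.

Could anything else in the pot stall those first two enzymes? Polyphosphate is the one I would think about, because it binds the magnesium that both need. Counting your 5 mM as phosphate units, it would tie up roughly 2 to 3 mM magnesium. PRPP, dGTP and the new nucleotides take several more, which still leaves a comfortable excess out of 20 mM. DTT at 10 mM is generally well tolerated by such enzymes, and 6 µM cobalamin is unlikely to affect them. The dGTP might exchange phosphate through the kinase, but at 0.5 mM it should not shut it down. I see no reason to expect a block.

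Is there enough time? Converting 1 mM base with 1 µM transferase takes 1,000 turnovers in 9,000 seconds, or about 0.1 per second. The kinase needs up to 5,000 turnovers, or about 0.6 per second. Those are modest demands for enzymes that accept the substrates. Phosphate transfer is reversible, so some diphosphate will remain, but excess polyphosphate favours the triphosphate.

You will still see the added dGTP as a separate peak, and there should be no cladribine nucleotides. The dominant product peak should be the ribonucleotide 2-chloro-ATP, with a smaller 2-chloro-ADP peak and little monophosphate or free base.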